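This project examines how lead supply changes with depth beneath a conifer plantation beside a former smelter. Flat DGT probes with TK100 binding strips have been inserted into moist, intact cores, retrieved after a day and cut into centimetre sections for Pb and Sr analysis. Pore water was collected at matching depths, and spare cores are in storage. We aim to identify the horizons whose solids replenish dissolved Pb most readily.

Ordinarily we would plot R = cDGT/csolution against depth, but TK100 releases protons that can apparently dislodge sorbed Pb. A peak might therefore just mark a weakly buffered horizon. Because inflation can range from roughly threefold to tenfold, no single factor can correct the profile.

We will deploy Chelex probes in the spare cores under matching conditions and rank horizons by their R values. Depths lacking Chelex data will be reported as upper bounds, even where R is below 1. The TK100 sections will supply the Sr profile.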